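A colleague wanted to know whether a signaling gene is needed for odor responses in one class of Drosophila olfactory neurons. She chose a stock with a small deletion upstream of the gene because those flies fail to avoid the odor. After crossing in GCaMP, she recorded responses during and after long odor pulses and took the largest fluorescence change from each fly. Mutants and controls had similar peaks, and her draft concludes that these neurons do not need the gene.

The conclusion is premature. An upstream deletion may leave expression in these neurons while disturbing avoidance through other cells. A single peak can also conceal the loss of a smaller response phase. The worm neuron AFD illustrates both problems: its late CO2 rise is exaggerated by the promoter allele tax-2(p694) and missing in the null tax-2(ot25), although both retain some response.

She should cross the same GCaMP into a sequence-confirmed null, if viable, and image it beside her deletion and controls. Using control traces, she should define onset, sustained and offset windows, then calculate (F − F0)/F0 for each. F is the window mean, and F0 is the mean just before odor onset or, for the offset phase, just before removal.

She should also measure resting brightness, since a null can weaken the promoter driving a sensor. Whether that happens with her driver is unknown. Faint cells would need longer exposures, controls at those settings, and a check that normal responses remain detectable. Defects common to both alleles will be the most convincing, and neuron-specific rescue would help investigate any disagreement.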